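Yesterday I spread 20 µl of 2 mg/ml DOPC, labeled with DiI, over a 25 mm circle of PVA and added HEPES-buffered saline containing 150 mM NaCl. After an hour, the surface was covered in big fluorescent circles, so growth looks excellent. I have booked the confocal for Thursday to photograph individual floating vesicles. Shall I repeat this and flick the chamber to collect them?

Please cut the lipid about sixfold and leave out the flick. Those circles are probably cross sections of attached domes, the usual form at this salinity. You can check by focusing at the film and then a few micrometers up. Flicking frees the closed spheres that grow in weak buffer, but crowded domes come off in packed bunches. Sonication would only leave you smaller vesicles carrying tubules and debris.

Your circle covers 4.9 cm², so you applied about 8 µg/cm². Aim for 1.3 µg/cm², which means spreading 1.3 × 4.9 ÷ 2, or about 3.2 µl, evenly. Allow at least two hours under vacuum and about an hour in 1 ml of saline. Then ease 200 µl up and down with a pipette just above the PVA. Transfer through a cut tip onto glass blocked for five minutes with 3 mg/ml beta-casein.

Rehearse before Thursday, because that load is a qualitative guide. You want intact, separate vesicles around 10–100 µm after transfer. If bunches remain, go lower still.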